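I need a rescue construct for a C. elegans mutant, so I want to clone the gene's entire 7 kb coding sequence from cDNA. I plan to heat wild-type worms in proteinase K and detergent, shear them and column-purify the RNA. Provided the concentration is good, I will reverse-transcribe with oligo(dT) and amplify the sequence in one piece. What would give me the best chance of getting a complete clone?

The heated digestion is the step to change, because your clone requires 7 kb of unbroken message. Worms treated that way before shearing give degraded RNA at an ordinary concentration, and reverse transcription from the tail stops at the first break. Skip the digestion. Chill the worms in 30 µL of RNAlater on dry ice for 15 minutes, allow 2 minutes at room temperature, and bead-mill in 600 µL of RLT for 4 minutes at 50 Hz. Column-purify the cleared lysate and make your cDNA from that essentially intact RNA.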